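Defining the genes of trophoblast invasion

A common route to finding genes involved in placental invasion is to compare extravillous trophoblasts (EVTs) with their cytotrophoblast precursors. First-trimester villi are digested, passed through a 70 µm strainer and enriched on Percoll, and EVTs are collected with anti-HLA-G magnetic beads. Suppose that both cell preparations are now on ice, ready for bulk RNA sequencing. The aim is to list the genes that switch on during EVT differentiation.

That list depends on what enters the lysis tube. The beads also recover weakly HLA-G-positive syncytiotrophoblast fragments, which survive straining and Percoll. Each contains several cells' worth of RNA, so even a few can make syncytial hormone genes appear induced in EVTs.

Before lysis, examine a Hoechst-stained aliquot under a microscope. EVTs are small and mononucleated, whereas fragments measure roughly 25–80 µm and contain several nuclei. Spread the remaining suspension in a dish, remove the large bodies with a micropipette, and recount. Evidence on fragment abundance is limited, so inspect every preparation.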